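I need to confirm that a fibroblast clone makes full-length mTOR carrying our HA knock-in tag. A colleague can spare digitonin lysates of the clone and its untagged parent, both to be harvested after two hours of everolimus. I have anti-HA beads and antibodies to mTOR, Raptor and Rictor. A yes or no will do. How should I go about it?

Nonspecific sticking to beads is the usual worry, and your untagged parent covers that. A pull-down from drug-treated cells does make me ask whether the answer depends on partners remaining attached, because their recovery can change even when signaling doesn't. After everolimus, less Rictor and Raptor can accompany mTOR despite normal phospho-AKT, though no one knows how.

That may well happen in your tubes, but the tag belongs to the mTOR polypeptide itself. Losing partners cannot remove it or alter the protein's size on a denaturing gel.

Use the lysates as offered. Precipitate with anti-HA, elute in SDS and blot for mTOR, looking for a band near 290 kDa from the clone alone.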